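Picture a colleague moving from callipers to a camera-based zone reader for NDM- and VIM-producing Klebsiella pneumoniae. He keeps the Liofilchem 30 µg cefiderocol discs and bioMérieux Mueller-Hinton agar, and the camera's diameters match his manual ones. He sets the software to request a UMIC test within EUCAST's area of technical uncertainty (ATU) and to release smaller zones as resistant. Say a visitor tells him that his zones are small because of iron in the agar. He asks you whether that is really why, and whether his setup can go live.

Agar iron is a possible explanation, but the cause has not been shown. Disc brand and MICs close to the breakpoint may contribute, or the kit may read low and make some resistant isolates look susceptible. He should not count on a change of agar to settle the matter.

The automatic release rule needs changing whatever the cause. The camera measures the same zones as the callipers did, and with these organisms and materials about three quarters of isolates below the ATU are susceptible by UMIC. His software would report all of them as resistant. He should proceed as follows.

1. Allow automatic release only for clearly susceptible zones, which agree with microdilution. Make every ATU or smaller zone trigger an MIC request and a pending report. If few isolates pass the screen, he can begin with microdilution instead.

2. Use iron-depleted, cation-adjusted Mueller-Hinton broth or a validated commercial equivalent, controlled with E. coli ATCC 25922. Inoculate at 5 × 10⁵ CFU/mL, then incubate at 35 ± 1°C in air for 18 ± 2 hours.

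3. Follow the kit's reading instructions, or take the first well with a button below 1 mm or just faint haze. Report ≤2 mg/L as susceptible and higher MICs as resistant, checking against current EUCAST breakpoints.

4. Examine the MICs of 20–30 local isolates with zones below the ATU. If nearly all are resistant, validate on more before trusting those zones. If several are susceptible, continue confirming and send a few for reference MICs. Retain the kit if these back it up, and change to reference microdilution if they do not.

5. Have the antibiogram divide clearly disc-susceptible plus MIC-susceptible isolates by all isolates tested, with the method stated. Mark any rate containing unconfirmed disc resistance as a provisional lower estimate.

He can go live once the software holds every resistant and ATU zone until an MIC decides it.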